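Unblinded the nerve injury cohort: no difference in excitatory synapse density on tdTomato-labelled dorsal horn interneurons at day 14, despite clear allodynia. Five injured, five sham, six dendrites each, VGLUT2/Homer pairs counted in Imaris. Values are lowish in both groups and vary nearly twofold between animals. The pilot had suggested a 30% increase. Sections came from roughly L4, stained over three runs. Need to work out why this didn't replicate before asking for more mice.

My best bet is that staining variation swamped any effect, given the low counts and three runs. Plot each animal's density by run, alongside Homer counts in nearby neuropil. If they shift together, restain spare sections from all ten mice in one batch, with three days in primaries and 0.3% Triton. Image at a matched depth with fixed settings, and recode the files before counting.

Next, check that you sampled injured territory, since "roughly L4" could include spared input. Loss of IB4 binding on adjacent sections usually marks the axotomised zone. Match segment, lamina and mediolateral position, and analyse injured and spared zones separately.

The pilot may also have overestimated the effect. With an animal-to-animal CV around 25%, detecting a 30% increase at 80% power takes about twelve mice per group. Calculate the confidence interval using animals as the unit: if it includes 30%, the result is inconclusive. Six dendrites is also thin for a mixed population, so aim for ten to fifteen cells per mouse.

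If your cells' spines often lack puncta despite bright neuropil, Homer may be undercounting, as it does on GRPR neurons. In that case, consider Cre-dependent viral PSD95-tagRFP for any new cohort, with GFP replacing tdTomato.

If a clean recount is still flat with a narrow interval, believe it and report both analyses. Allodynia can arise through disinhibition or stronger synapses without any change in number. I'd only request mice if the interval remains wide or Homer proves unsuitable.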